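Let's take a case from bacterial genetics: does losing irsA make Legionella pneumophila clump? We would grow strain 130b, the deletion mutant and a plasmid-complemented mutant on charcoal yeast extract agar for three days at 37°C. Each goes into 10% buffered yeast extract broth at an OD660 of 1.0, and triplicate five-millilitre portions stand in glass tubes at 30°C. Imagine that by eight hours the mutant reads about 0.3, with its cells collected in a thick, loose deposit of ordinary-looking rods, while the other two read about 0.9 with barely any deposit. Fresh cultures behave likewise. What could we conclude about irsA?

I first ask what a settling assay takes for granted. It works for small, intact bacteria that stay suspended unless they stick together, with little change in cell number. Legionella should grow little in tenfold diluted broth over eight hours at 30°C, and the comparison strains stay near their starting density, so those conditions seem broadly met.

Could the mutant be bursting instead? Lysis would have to destroy roughly two thirds of the turbidity, leaving mostly debris and ghosts. Here the missing material has collected as a thick deposit of ordinary rods. Some lysis could occur, and released DNA might even help cells stick, but it is unlikely to explain the fall itself. Vortexing and rereading should restore most of the starting density.

I also wonder about shape and swimming, since Legionella can form long filaments and varies in motility. Filaments could sink or tangle without becoming stickier, but the deposit contains normal rods. A single nonmotile rod sinks at very roughly a millimetre an hour or less, too slowly to clear most of a column several centimetres tall. Rapid settling into a loose mass is much better explained by aggregates.

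I would conclude that losing irsA increases autoaggregation of strain 130b under these conditions. Restoration by the plasmid ties the phenotype to irsA and argues against a polar effect or secondary mutation. The gene therefore normally limits clumping, directly or indirectly, although this experiment does not identify the surface change responsible.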